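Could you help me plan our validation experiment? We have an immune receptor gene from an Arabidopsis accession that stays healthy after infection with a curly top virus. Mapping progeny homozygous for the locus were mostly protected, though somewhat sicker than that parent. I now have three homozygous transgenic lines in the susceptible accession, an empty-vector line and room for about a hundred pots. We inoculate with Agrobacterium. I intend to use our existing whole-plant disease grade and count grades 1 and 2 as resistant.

Change the scoring before you sow. Your homozygous progeny already suggest that this locus gives only part of the parent's protection. A line could carry ten times less virus and stay green, yet curl enough to fail your cutoff.

1. Grow ten inoculated plants per line, including the empty-vector line, plus mocks of each.

2. Grade yellowing, curling and any other obvious symptom individually, from 1 for absent to 5 for severe throughout. Work blind against matching mocks at about 10, 14 and 28 days. Never merge the grades.

3. For each symptom, test each line against the empty-vector plants by Mann–Whitney, correcting for multiple comparisons.

4. Run viral qPCR on young leaves and calculate control load divided by line load. See which symptom tracks load, because there is too little evidence to predict that.

5. Name that symptom in advance and repeat using bombardment, since a receptor might simply hinder Agrobacterium delivery.

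Claim resistance if independent lines show less virus and a milder symptom both times. Describe anything that persists as incomplete protection.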